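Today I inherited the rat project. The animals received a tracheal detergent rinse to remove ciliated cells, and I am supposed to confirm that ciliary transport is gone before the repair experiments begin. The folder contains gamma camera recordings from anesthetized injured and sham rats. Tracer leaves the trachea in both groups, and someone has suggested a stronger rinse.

I could wrongly declare the injury incomplete. Breathing alone moves mucus, giving mice with immotile cilia roughly 80% of normal clearance. I can't subtract airflow, whose contribution grows as cilia fail.

I'll euthanize both groups, immediately deposit tracer and image them horizontally at 37°C, then calculate 100 × injured initial slope/sham initial slope. Evidence varies among labs and may not extend to rats, so I'll check that shams keep most of their live clearance and that histologically stripped tracheas clear essentially nothing.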